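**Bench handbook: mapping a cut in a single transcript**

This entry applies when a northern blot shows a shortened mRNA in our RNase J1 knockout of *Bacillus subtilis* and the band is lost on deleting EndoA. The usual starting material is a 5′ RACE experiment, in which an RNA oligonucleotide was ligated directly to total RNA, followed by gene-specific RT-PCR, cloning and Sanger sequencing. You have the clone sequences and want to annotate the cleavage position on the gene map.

1. **Provisionally place the cut two nucleotides upstream of the first recurring clone junction.** EndoA leaves an unligatable 5′-hydroxyl at +1, the first nucleotide after the cut. In this knockout, an activity not yet identified removes two nucleotides and leaves a ligatable monophosphate. Clones therefore begin at +3, and even perfect agreement among them does not identify the cleaved bond.
2. **Repeat RACE with and without polynucleotide kinase.** Phosphorylation should bring in +1 clones, which directly tests your assignment.
3. **Keep nearby junctions on record together.** Further trimming can give starts at +5 or beyond from the same cut.
4. **Run 3′ RACE on dephosphorylated RNA from the strain lacking all four known 3′ exonucleases.** Terminal phosphates otherwise block ligation. The upstream fragment should stop immediately before +1.
5. **Include the EndoA deletion.** Both original and shortened ends should vanish relative to transcript abundance if they share an origin.
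6. **Report the cut and the clone junctions separately, with the genotype.** The proportion trimmed is unknown, and wild-type cells may show a different offset.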